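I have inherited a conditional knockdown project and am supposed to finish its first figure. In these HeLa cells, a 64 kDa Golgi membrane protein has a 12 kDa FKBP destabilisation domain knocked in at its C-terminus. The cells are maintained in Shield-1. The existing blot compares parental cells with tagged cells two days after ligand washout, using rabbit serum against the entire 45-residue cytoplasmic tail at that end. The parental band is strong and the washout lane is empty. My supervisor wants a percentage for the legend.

Above all, I need to see the fusion in cells kept on Shield-1, at about 76 kDa. Until an antibody shows me that band, the empty lane cannot give me a percentage.

My concern is that the domain is attached to the very tail the rabbit was immunised with. Sera against short peptides can have very few dominant epitopes, and any that require the free carboxyl group disappear on fusion. Retaining all 45 residues and denaturing the sample would not help. Since destabilisation domains do not regulate every protein, I could be looking at an apparently perfect knockdown with nothing depleted. The evidence for such blindness is too thin to give odds, so I will test this serum.

1. I will obtain an antibody against the luminal domain, well away from the tag. Anti-FKBP is a fallback, but it cannot rule out untagged protein.
2. I will harvest parental and tagged cells, each with and without Shield-1, and probe replicate blots with the luminal antibody and the tail serum.
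3. I will read the stabilised tagged lane first. If both reagents show 76 kDa, either is usable. If only the luminal antibody does, the serum's sole remaining job is checking for native protein at 64 kDa. If neither does, I have no confirmed expression.
4. Using an antibody that sees the fusion, I will blot serial dilutions of stabilised tagged lysate for the linear range and detection limit. Diluting parental lysate would test the wrong molecule.
5. I will correct for loading and calculate 1 − (washout signal / Shield-1 signal), multiplying by 100 for the legend. An undetectable washout band gets a bound based on the detection limit.
6. I will examine smaller bands in case processing releases the luminal domain from the degron. Any that shift relative to parental cells retain the tagged end.

The word "depleted" stays out of the legend unless the 76 kDa band appears and then falls.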